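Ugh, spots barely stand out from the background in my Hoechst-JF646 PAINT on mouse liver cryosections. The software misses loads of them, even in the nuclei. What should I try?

My best bet is too much probe, since Hoechst bound above and below the focal plane creates a haze in tissue. First compare your sample with a probe-free section at identical settings. If the blank is much darker, start with steps 1 and 2. If it's similarly bright, go to step 3.

1. Wash well and restart at about 100 pM, adjusting until flashes are clearly separated. Allow 15 to 20 minutes for each change to equilibrate.
2. Excite less depth. Use HILO, focus within a couple of microns of the glass, and mount sections directly on the coverslip, ideally 5 µm or thinner.
3. Reduce autofluorescence, which liver has even in the far red. Prebleach with the 640 nm laser for a few minutes before adding probe, and avoid glutaraldehyde and lipofuscin-rich areas.
4. If the background is low but spots remain dim, try roughly 1 to 2 kW/cm² and 50 to 100 ms exposures, which smear out freely diffusing dye. You don't need a switching buffer, but fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0 makes this probe brighter than PBS does in fixed E. coli. That may not hold in tissue, so compare photons per frame on the same nuclei.

For existing movies, subtract a temporal median background before detection, then lower the threshold, using your blank to check for false positives.

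If contrast is still poor, Tokuyasu cryosections a few hundred nanometres thick remove most of the out-of-focus signal.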